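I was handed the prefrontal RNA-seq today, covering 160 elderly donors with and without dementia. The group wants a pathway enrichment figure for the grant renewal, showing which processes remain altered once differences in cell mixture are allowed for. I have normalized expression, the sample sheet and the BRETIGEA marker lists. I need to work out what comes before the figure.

The enrichment will inherit whatever goes into my gene ranking, so I should settle the cell covariates first. Using all six is tempting, but I would get six scores whether or not the markers tracked anything. BRETIGEA's oligodendrocyte progenitor (OPC) markers hardly move together in aged cortex. My starting set is therefore neurons, astrocytes, microglia, oligodendrocytes and endothelium.

I'll test that choice in two ways. First, I'll correlate each type's top 100 markers pairwise across donors and take the median. I expect about 0.1 for OPCs and about 0.4 or better elsewhere, though these aren't validated cutoffs. Second, I'll generate 100 sets of estimates from random draws of 50 of the top 500 markers, or 25 of 250 for OPCs, and correlate them between draws. Anything doing badly on both goes. Comparing a score with its own markers would be circular, so I won't rely on that.

Then I'll fit uncorrected expression on diagnosis, batch, RNA integrity, age, sex and the surviving scores, and rank by the diagnosis statistic. My legend mustn't assign pathways to particular cells, because adjustment can't establish that.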